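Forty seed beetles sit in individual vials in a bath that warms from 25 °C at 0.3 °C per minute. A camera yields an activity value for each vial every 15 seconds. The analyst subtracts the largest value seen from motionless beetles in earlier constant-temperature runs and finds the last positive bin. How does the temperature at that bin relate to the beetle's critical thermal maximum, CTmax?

Let movement truly end at time t. Missed twitches put the last real detection at t − d. If the last artifact exceeding the threshold occurs at a, the software reports max(t − d, a). Therefore:

CTmax error = ramp rate × max(−d, a − t).

Without late artifacts, scoring runs early, as it can under constant heat. One artifact five minutes after coma instead adds 1.5 °C, whatever d is. Warming water plausibly produces artifacts that static calibration misses, making overestimation likelier, though this cause is unconfirmed. So measure noise from dead beetles throughout the ramp, and establish each assay's bias from automated minus manual scores.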